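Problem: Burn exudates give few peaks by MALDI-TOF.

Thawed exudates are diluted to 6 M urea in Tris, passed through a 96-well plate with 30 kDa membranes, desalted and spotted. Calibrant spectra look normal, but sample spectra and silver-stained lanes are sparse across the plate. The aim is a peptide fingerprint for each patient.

Most operators raise the laser power first, but that cannot restore peptides lost by filtering in urea alone. Re-extract one original exudate three ways: in 6 M urea, in urea with 0.05% RapiGest, and in urea with 0.1% trifluoroacetic acid. Allow 30 minutes at room temperature before filtering, then acidify, desalt and compare. A richer pattern with either additive means that extraction was limiting, so repeat the plate with the better buffer. The gain in plate format is uncertain, so make this check before interpreting any fingerprint.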